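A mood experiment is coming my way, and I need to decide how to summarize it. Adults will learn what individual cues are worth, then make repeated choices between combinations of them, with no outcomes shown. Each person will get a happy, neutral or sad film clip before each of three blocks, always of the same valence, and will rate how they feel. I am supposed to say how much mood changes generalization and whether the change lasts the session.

My instinct is to confirm that the ratings move after every clip and then average all the choices. That would answer both questions badly. In adults doing this task, the ratings keep responding while the effect on choices dwindles, so a three-block average gives up about a third to a half of the initial effect. Only the choices can tell me whether the change lasts.

I therefore need block in the model. With happy, neutral and sad scored 1, 0 and −1, and blocks scored 0, 1 and 2, I can fit a mixed-effects logistic regression: choice ~ group * block + (1 + block | participant). The group term tells me how large the effect starts out. The interaction tells me how it changes, and I expect its sign to be opposite to the group term's.

My summary will lead with the first-block effect, followed by its change and a plot of the choice differences in each block. The ratings will go under the manipulation check.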